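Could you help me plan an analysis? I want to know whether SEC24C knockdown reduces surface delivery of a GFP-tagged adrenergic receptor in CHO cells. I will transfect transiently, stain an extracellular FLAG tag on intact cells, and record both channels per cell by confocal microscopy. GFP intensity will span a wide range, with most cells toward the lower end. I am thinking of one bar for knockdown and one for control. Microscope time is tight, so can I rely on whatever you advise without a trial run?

Look at the effect across expression levels before settling on two bars. In HeLa cells, SEC23A knockdown impairs VSVG transport more in bright cells than in the modest majority. An overall mean understates that defect, and trimming bright cells discards it. Whether your receptor, cell type and knockdown behave this way is unknown.

1. Confirm that the detector and the FLAG staining are both unsaturated, even in the brightest cells.
2. Keep all healthy, GFP-positive cells. That includes very bright ones and those with no surface stain, which may have failed to deliver the receptor.
3. Subtract each channel's background, then divide FLAG by total GFP for every cell.
4. Inspect your GFP distribution and choose bins before comparing treatments. There is no standard cut-off. Use the same boundaries for all conditions.
5. Compare knockdown with control in each bin across independent repeats, checking that their GFP levels are similar. Collect more fields if the bright bin is sparse.
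6. Move the boundaries and confirm that your conclusion holds.

You can rely on the ratio and the comparison within bins without a trial run, since they do not assume that any particular pattern exists. They can be applied to the images from your main experiment. You cannot take unsaturated signals or adequate numbers of bright cells on trust, so verify those on your own samples as you begin.

Nor can you assume that bright cells will suffer more, or that adding plasmid will expose a defect. Even for VSVG, the reason for the difference is not established. A defect in your brightest cells also would not demonstrate one at natural receptor levels.

Go ahead with the experiment. Use two bars if the effect is flat across a well-sampled, unsaturated range and overall expression is similar between conditions. If it varies, show a pair of bars for each bin.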